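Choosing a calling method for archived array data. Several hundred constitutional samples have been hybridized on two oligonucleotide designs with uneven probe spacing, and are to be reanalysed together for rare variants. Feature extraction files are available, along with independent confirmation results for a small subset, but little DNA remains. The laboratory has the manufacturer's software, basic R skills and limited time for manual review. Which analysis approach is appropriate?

Use the manufacturer's software in batch mode. Assuming these are Agilent arrays, ADM-2 is appropriate because it weights probes by measurement quality and needs no programming.

- Process each design separately on the same genome build, with GC correction and centralization. Set aside arrays with a DLRS above about 0.3 or outlying call counts.
- Start at threshold 6 with Fuzzy Zero off, at least two probes and an absolute mean log2 above 0.3. Higher thresholds lose small real variants while long, shallow artefacts survive. Filter by probe count, since uneven spacing makes length misleading.
- In R, keep calls where at least a third of the probes (two in a three-probe call) reach +0.5 or -0.8, which shallow artefacts seldom do. These log2 cutoffs suit only non-mosaic variants.
- Tune against the confirmed and refuted calls, especially small ones, as your designs may need gentler cutoffs, then freeze the settings. This subset will overstate sensitivity if only earlier array findings were tested.
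- Group calls at 50% reciprocal overlap and remove those above 1% frequency within either design, exempting known pathogenic loci. Compare frequencies only where both designs have adequate coverage.

Circular binary segmentation in the R package DNAcopy is the better choice if the software cannot handle both designs or a scripted pipeline is required. Begin with outlier smoothing, alpha 0.01 and the same filters. It also makes a useful second caller if the review list is too long, as shared calls can be prioritized.

Restrict manual review to rare calls affecting genes, judging each plot against flanking probes and noise, and save the remaining DNA for qPCR or ddPCR of findings that would change a conclusion.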